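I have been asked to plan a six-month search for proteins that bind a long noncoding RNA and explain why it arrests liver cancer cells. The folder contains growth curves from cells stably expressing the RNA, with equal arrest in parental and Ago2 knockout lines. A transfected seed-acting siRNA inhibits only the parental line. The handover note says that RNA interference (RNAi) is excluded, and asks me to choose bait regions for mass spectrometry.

A bait list drawn up today would treat RNAi as excluded, and could send us after binding partners when small fragments are doing the work. Other Argonautes can repress through seeds without slicing, and expressed shRNAs can stay active in a knockout that ignores transfected siRNAs. Experience varies between labs, so I need to check our cells.

First, and most important, I will express at least two known seed-acting shRNAs and a scrambled control, copying our RNA's vector, selection and schedule. I will verify expression and compare each construct with its negative control within each genotype.

Second, I will read those controls before anything else. If they stop working without Ago2 while our RNA still arrests cells, I have evidence against RNAi and a reason to choose baits. If they keep working, I can say only that Ago2 is not required. That is also all I can say today.

Third, if they persist, I will remove Ago1 and Ago3 too, rerun the controls and measure Ago4, which may rise and could sustain repression. Drosha or Dicer knockouts offer no shortcut. Fragments can load without either enzyme, and seed effects may strengthen, probably because fewer miRNAs compete.

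Fourth, I will try another cell line, since dependence on Ago2 varies.

Fifth, I will capture all four Argonautes with the TNRC6-derived T6B peptide and sequence the bound small RNAs from expressing and empty-vector cells. I will divide transcript-derived reads of 18–25 nucleotides by total reads, extract seeds at positions 2–7, and test abundant species as siRNAs. If seed-toxicity scores are available, I will compare enriched and depleted endogenous RNAs too, treating any shift as correlative.

Arrest that survives the knockouts would not itself support RNAi, so the protein search may still be worthwhile. I will ask to hold the booking until the shRNA results are in.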